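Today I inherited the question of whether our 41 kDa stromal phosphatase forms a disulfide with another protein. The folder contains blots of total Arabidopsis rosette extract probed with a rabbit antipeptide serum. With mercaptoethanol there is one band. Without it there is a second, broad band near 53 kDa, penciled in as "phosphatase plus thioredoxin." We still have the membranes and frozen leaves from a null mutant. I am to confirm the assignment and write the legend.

Before accepting that label, I need to rule out the Rubisco large subunit (RbcL). It dominates leaf extracts at 50–55 kDa and can give more nonspecific signal when reductant is omitted. The clean reduced lane therefore cannot vouch for the other one. The mass fits, but almost any protein this size plus a thioredoxin would land there.

I will stain the membranes for total protein and overlay the antibody images. If the band follows RbcL in position and shape, I will provisionally call it background. I will also look for monomer loss, which a substantial complex should cause, although the forms may transfer differently.

The deciding test is wild type beside the null mutant, both unreduced. Persistence in the mutant means the band is off-target. Disappearance would justify looking for a partner. Evidence for this background effect is limited, so I need that test with our own serum.

For now my legend will read: "The additional band may represent nonspecific detection of RbcL and was not interpreted as a form of the phosphatase."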